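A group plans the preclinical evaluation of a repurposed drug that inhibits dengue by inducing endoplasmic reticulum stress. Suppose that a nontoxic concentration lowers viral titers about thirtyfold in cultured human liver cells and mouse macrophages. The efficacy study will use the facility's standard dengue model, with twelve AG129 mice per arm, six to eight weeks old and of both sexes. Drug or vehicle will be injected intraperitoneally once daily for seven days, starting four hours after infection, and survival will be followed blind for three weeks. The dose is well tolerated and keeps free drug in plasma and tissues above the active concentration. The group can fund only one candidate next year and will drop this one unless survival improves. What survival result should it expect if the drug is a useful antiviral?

A thirtyfold reduction in titer would ordinarily predict later deaths and more survivors. Inadequate exposure is an unlikely obstacle, since free drug stays above the active concentration. The dose is tolerated, treatment starts early, and activity in mouse macrophages argues against a species barrier. Twelve mice per arm could miss a modest benefit, but blinded follow-up should reveal a large one.

The remaining question is whether these mice possess the machinery through which the drug works. AG129 mice are susceptible to dengue because they lack receptors for both type I and type II interferons. That makes them suitable for drugs acting directly on the virus, but this drug acts through a host response.

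Endoplasmic reticulum stress could restrict dengue independently of interferon, by suppressing translation or disturbing the membranes and protein folding that replication requires. In that case, the model should show protection. However, such stress can also amplify interferon production and signaling. If that accounts for the antiviral effect, the drug could work in people yet fail in AG129 mice. The culture results do not separate these possibilities, because neither cell system is described as lacking interferon responses.

A useful antiviral could therefore produce no survival improvement in this study. Interferon dependence is an inferred risk rather than an established property, and the available facts do not justify a confident prediction of benefit.

Before committing the mice, the group should compare the drug in macrophages from AG129 and matched wild-type animals, measuring titer and viability against vehicle in each. If inhibition persists, the study should proceed, with improved survival reasonably likely. If it disappears, survival will probably resemble that of vehicle controls, and the funding decision should instead rest on viral load in a model with intact interferon signaling.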